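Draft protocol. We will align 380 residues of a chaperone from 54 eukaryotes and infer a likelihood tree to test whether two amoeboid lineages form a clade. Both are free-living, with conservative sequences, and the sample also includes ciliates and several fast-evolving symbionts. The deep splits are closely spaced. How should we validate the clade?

Comments. Your evidence is resemblance, which has more than one source. When an incidental trait raises a score, groups rich in it stand out falsely. Coarse electrode grids, for instance, can make intricate brain waves look faster than simple ones, probably by averaging away their detail.

Here the trait is slow evolution. If faster lineages attract each other, your amoebae may be left together by ancestral residues, with strong support. Test whether divergence alone predicts the clade.

1. Count each sequence's unique substitutions at columns invariant in all but one or two sequences.
2. Add 100 random sequences of alignment length and average composition, one at a time, and record where parsimony attaches them. They favour divergent branches.
3. Remove taxa attracting at least 5% and repeat for about four rounds, since extreme branches mask moderate ones.
4. If the amoebae consistently rank least divergent on both measures, report their clade as indistinguishable from artifact, though not disproved.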